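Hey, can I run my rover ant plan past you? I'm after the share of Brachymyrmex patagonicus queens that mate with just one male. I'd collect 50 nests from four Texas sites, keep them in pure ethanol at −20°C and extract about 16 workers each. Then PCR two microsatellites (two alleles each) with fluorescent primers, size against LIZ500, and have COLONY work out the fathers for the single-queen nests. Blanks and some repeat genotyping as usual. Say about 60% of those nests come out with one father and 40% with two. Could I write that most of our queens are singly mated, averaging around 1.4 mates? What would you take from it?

The collecting, storage and controls sound fine, and 16 workers will usually include both fathers' offspring unless paternity is very skewed. The difficulty is telling those fathers apart. Males are haploid, so two loci with two alleles each allow only four paternal genotypes. Even with perfectly even allele frequencies, two unrelated males will match at both loci a quarter of the time, and their daughters will look like one family. Uneven frequencies make that worse, as does having to infer which alleles came from the queen.

Is that enough to change your conclusion? If you detect at best 75% of double matings, an observed 40% implies roughly 53% or more in reality. With allele frequencies of 80:20 at both loci, males match about 46% of the time, and the true share could be around three quarters. Your singly mated majority disappears either way. These markers would also struggle to reveal third fathers or confirm that a nest has only one queen. Repeat genotyping and COLONY can't recover differences that the loci don't carry.

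I'd screen for more markers first, aiming for roughly six to ten with several alleles each, and genotype the queens where possible. Your extracts can be reused.

So no, I wouldn't write that most queens mate once. Provided those nests really have one queen, I'd conclude that multiple mating is common, quite possibly the norm, and that 1.4 mates is a minimum estimate.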